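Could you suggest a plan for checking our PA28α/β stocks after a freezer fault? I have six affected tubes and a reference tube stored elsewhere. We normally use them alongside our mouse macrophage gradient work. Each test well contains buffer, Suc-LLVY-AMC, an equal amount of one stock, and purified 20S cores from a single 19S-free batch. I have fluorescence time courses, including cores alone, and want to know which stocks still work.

The usual approach is to read PA28 function from peptide cleavage, and its flaw appears in macrophage gradients, where activity can stay nearly normal without PA28. One untested explanation is that 19S-capped particles carry most of the signal. LMP7 loss has no consistent effect either, so those samples need blots for both proteins.

Your wells, however, contain one batch of purified cores with no 19S. PA28 strongly stimulates such cores, and their LMP7 content is constant. Cleavage is the right readout, so go ahead.

1. Fit the linear part of each trace and subtract the substrate-only slope.
2. Run each stock without cores to exclude contaminating peptidase activity.
3. Calculate retained stimulation as (test rate − cores-alone rate) / (reference rate − cores-alone rate).
4. Repeat at several dilutions, because saturating PA28 could hide partial damage.
5. Keep stocks that match the reference within replicate scatter.

Results with this substrate vary among labs and preparations, so confirm that your reference clearly stimulates these particular cores before discarding anything.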